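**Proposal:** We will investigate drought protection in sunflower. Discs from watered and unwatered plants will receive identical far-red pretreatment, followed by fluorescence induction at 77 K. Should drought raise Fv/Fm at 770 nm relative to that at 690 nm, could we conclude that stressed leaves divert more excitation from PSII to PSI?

**Review:** This inference assumes that a bright emitter is silent far from its peak. Where it isn't, its light is assigned to something else. Chloroplasts fluoresce mostly red, for example, yet can produce a green rim that passes for a tagged protein.

Here, a larger share of direct PSII light would raise your ratio, suggesting protection without any extra transfer. In frozen leaves, PSII's gently falling tail extends past the PSI band, making 770 nm more contaminated than the optimum near 750.

Please begin with Fv/Fm and Fm spectra for both treatments, covering 690 nm and 730–780 nm in 10 nm steps. Place the PSI channel at the Fv/Fm minimum. Fit each trough, taking PSII's share as a linear tail divided by Fm, and compare spillover after removing that share.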